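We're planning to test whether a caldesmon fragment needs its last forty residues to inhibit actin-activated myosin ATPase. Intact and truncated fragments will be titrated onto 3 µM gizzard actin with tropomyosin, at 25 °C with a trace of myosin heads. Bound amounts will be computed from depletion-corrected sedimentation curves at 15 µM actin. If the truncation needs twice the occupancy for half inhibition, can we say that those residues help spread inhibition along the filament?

That claim depends on knowing how much is bound in the reaction, and your figure would be inferred from a fivefold denser suspension. A good fit shows that a binding equation describes those samples. It doesn't establish that the fitted values hold at other dilutions.

Imagine that the truncation reaches only half its computed occupancy at 3 µM actin, while the intact fragment binds as forecast. You would get precisely your proposed result, even if every bound molecule inhibited equally. Such a selective shortfall can occur among myosin-binding protein C fragments, although the evidence is limited and there's no known explanation. I don't know that caldesmon does it, but your design couldn't distinguish it from a loss of spreading.

Before assigning those residues a role, determine each fragment's occupancy in the ATPase mixture itself. Correcting for depletion can't do this for you, and success with the intact fragment won't vouch for the truncation. Sediment both at 3 µM actin and 25 °C, with the same tropomyosin, myosin heads, ATP and salt, using five times your usual volume. Span the full inhibition titration, then plot activity against what you actually find bound. If the twofold gap persists on that axis, you have evidence that the residues increase inhibition per molecule.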